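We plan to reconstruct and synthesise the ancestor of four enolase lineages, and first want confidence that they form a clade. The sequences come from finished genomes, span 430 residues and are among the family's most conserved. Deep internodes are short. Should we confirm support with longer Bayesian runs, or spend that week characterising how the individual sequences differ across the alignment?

Missing data would be the usual fear, but complete sequences dispose of that.

More relevant is that your four share a property, conservation, that can inflate support. A readout with two causes flatters whichever group has the irrelevant one. Mice with spinal compression can look weaker on a walkway despite better motor capacity, probably because pain shortens their steps. Likewise, slow change could read as common descent, and you would synthesise an ancestor that never lived. Longer runs would only estimate the same biased support more precisely.

Take the second route. Little-changed sequences can cluster on ancestral residues when their true relatives are attracted elsewhere. Rank all taxa by unique substitutions at near-constant sites, and by how many of 100 separately added random sequences join them under parsimony. Prune those taking 5% or more, and rerank, about four times over. Should your four remain the least divergent, seek shared indels or intron positions before ordering the gene.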